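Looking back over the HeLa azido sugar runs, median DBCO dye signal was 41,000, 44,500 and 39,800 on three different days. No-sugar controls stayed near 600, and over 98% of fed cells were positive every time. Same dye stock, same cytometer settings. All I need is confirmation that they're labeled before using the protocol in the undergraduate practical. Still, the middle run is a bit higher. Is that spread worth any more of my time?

No, that spread isn't worth any more of your time. Your three runs have a coefficient of variation of about 6%, which is very good for metabolic labeling on separate days, and small differences in confluence or staining time would easily explain the middle one. Even the lowest run is about 66 times background, with over 98% of cells positive, so they are clearly labeled.

Use the protocol as it stands. Keep the no-sugar control in the practical so students can set their own gates, and save these files as backup data for any group that loses its pellet.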